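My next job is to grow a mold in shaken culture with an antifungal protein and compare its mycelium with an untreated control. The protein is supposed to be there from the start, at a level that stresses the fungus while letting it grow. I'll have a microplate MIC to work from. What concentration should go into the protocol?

I shouldn't assume that the MIC transfers. AfpB, added at inoculation, leaves at least one Penicillium digitatum strain without measurable 48-hour flask growth at a sixteenth of its plate MIC. Even 1/130 cuts biomass by some 95%. My pairing might behave differently, so I'll repeat the plate assay beside untreated, MIC/4, MIC/32 and MIC/256 flasks, with shared spores and protein, under final conditions. If MIC/4 yields enough, I'll use it. If it doesn't despite a normal control, I'll try replicated halvings below the lowest failing dose. I'm letting harvest weight choose the concentration.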